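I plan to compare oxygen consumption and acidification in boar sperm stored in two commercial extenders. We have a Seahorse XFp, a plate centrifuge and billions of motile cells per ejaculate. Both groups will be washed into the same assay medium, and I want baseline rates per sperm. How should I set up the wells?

Try them unattached before you spend time on coatings. In B6D2F1 mice, about 8 × 10⁶ free sperm per 200 µl give steady rates, with oxygen recovering fully between readings. Boar sperm need their own check.

Start at that load in modified Tyrode's, with NaCl replacing HEPES and bicarbonate, and keep two blanks. The thinking behind so many cells is that the 2 µl measuring chamber holds only 1% of an even suspension.

Run eight untreated cycles (mix two minutes, wait one, measure three), then inject rotenone and antimycin A at 1 µM each. If oxygen recovery falls short, try longer mixing or fewer cells.

Average cycles three to six. Afterwards, look for settled sperm, then mix and count 10 µl. Divide each rate by (sperm per µl × 2 µl), since the sensor doesn't read the whole well. This assumes even dispersion, which is unproven: an extender that left sperm settling more could appear to boost metabolism.

If raw oxygen always rebounds completely, both rates are flat from cycle three and the inhibitors lower respiration, compare your extenders without attachment.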